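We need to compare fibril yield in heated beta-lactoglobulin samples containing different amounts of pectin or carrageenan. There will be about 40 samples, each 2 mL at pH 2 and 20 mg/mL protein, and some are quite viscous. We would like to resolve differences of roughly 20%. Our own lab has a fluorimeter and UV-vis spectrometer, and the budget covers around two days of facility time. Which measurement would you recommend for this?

I'd measure the protein retained by 100 kDa centrifugal filters, calculating it from what passes through. ThT alone is unreliable here because viscosity and polysaccharide binding change its fluorescence. The main risk is that carrageenan, which stays charged at pH 2, also retains nonfibrillar protein, so validate the method first.

1. Dilute weighed portions to about 1 mg/mL in pH 2 water, which deals with the viscosity.
2. Filter gently and wash three times, trying 0.5 M NaCl at pH 2 to loosen complexes. Avoid potassium, which gels some carrageenans.
3. Measure pooled filtrates by A280 or BCA against blanks of heated polysaccharide. Use heated protein for standards, because it hydrolyses into peptides.
4. Test each polysaccharide at its highest level with unheated protein, fibril-free filtrate and a known amount of fibrils. The first two should pass through, and fibril recovery should be within about 10%.
5. Run triplicates, ideally from separate heatings. Scatter below about 7% should let you resolve 20% differences.

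Spend one facility day on TEM or AFM of representative samples, since amorphous aggregates are retained too. Use the other for ATR-FTIR, comparing the aggregate beta-sheet band near 1620 cm⁻¹.

If the carrageenan controls fail, make FTIR the main comparison for that series, calibrated with known fibril mixtures. Native beta-sheet overlaps that band, so 20% may be near its limit.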